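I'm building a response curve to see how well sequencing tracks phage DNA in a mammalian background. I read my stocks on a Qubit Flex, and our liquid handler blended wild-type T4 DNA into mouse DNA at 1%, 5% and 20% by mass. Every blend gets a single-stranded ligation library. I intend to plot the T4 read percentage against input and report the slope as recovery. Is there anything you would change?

Change the input axis first, or your recovery will probably come out well above 100%. The sugar-bearing hydroxymethylcytosines in T4 seem to interfere with the Qubit dye, so each blend likely holds about three times the T4 mass you programmed. Your library method passes much of that through to the reads. You would expect drastic loss if you used multiple displacement amplification.

1. Measure both stocks, free of RNA and nucleotides, by absorbance and on the Flex.
2. Calculate the absorbance-to-dye concentration ratio for each, and divide the T4 ratio by the mouse ratio. Call this k, and use 3 if no stock remains.
3. Replace each nominal fraction f with kf / (kf + 1 − f). At k = 3, your inputs become about 2.9%, 14% and 43%.
4. Fit the read percentages against those values. Against the old axis, even perfect recovery would give a bent curve.

The default factor has little replication behind it, and some true library loss may remain. Check with a blend made by absorbance, leaving that one uncorrected.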